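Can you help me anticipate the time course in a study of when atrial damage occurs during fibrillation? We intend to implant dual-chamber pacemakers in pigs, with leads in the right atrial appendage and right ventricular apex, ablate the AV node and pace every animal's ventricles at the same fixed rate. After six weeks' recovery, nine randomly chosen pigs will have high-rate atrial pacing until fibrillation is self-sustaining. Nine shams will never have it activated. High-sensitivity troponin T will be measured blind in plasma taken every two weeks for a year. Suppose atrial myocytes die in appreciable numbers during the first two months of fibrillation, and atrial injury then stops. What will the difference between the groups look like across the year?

If this study gave a wrong answer despite well-behaved shams, the first place I would look is the source of the troponin. The assay cannot tell atrium from ventricle, and the ventricles have several times the mass, so slight ventricular injury could pass for substantial atrial loss. But it would have to occur selectively in the fibrillating pigs. The usual cause, a fast and irregular ventricular response, is removed by your AV node ablation. Both groups have the same ventricular rate and pacing site, and six weeks is ample for procedural troponin to clear. Losing atrial contraction could alter filling, but fixed-rate ventricular pacing leaves the shams without coordinated atrial filling too. A ventricular contribution large enough to change the pattern is unlikely.

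The other possible failure is missing real injury. Troponin clears over hours to days, so fortnightly samples could miss one brief burst. Death spread over two months, however, gives continuing release across about four samples. As a rough illustration, losing 5% of 40 g of atrium over 60 days means about 30 mg of muscle daily, which is around the scale that a high-sensitivity assay can register. I would expect a modest signal, far below that of an infarct, and much smaller losses could be lost in the baseline.

The groups should therefore start alike, with troponin rising above sham levels in the fibrillating pigs during the first two months, possibly beginning during induction pacing. The difference should return to about zero within a sample or two of injury stopping and stay there for the rest of the year, even though fibrillation continues and the lost cells are not replaced. Troponin follows current injury, so late convergence would not mean the atria had recovered. Align each pig's results to its own fibrillation onset, since different induction times would otherwise blur the early rise.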